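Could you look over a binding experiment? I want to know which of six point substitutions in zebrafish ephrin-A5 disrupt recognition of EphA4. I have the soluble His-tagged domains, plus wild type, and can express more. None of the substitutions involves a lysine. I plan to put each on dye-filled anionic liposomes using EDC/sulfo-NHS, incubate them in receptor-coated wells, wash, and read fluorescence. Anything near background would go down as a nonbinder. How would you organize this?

I would change how the proteins go onto the liposomes. With a viral receptor-binding domain, direct coupling to anionic liposomes can erase the signal of a functional variant while sparing a close one with identical lysines. Whether ephrins behave this way is unknown, but your scoring rule would turn any such loss into a false nonbinder.

1. Express wild type and all six variants with the same C-terminal Avi-tag, keeping a shared His-tag for detection. This common attachment is the most important change.
2. Biotinylate 30 nmol of each at 100 µM in PBS, using 7.5 µg BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate. Allow two hours at 30 °C, then exchange the buffer three times to clear free biotin.
3. Heat a little of each in SDS-PAGE sample buffer, let it cool, and add a threefold excess of neutravidin. A shifted band confirms labeling.
4. Divide one batch of streptavidin liposomes into portions. Titrate wild type around 4 nM with 1 µM total lipid to find the best signal, and load all seven proteins at that level.
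5. Run each on receptor-coated and blocker-only wells. If one sticks to BSA, try skim milk as the blocker.

Should you make direct conjugates anyway and find a silent one, test that protein uncoupled beside wild type in a dilution-series EphA4 ELISA, with anti-His detection and blocker-only wells. Binding by both points toward the coupling, so switch attachment. If the variant fails there too, examine its folding and aggregation and try a fresh preparation.

List a substitution as disrupting recognition once sound, uncoupled protein also fails to bind.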